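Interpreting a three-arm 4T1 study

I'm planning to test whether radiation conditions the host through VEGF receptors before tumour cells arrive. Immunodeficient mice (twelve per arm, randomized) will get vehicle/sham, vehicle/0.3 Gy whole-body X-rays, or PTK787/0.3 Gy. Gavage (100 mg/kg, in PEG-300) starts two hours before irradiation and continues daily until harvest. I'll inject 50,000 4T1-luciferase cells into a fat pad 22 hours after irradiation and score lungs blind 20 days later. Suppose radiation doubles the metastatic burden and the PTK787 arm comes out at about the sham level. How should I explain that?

The obvious reading is that radiation primes the host through VEGF receptors and PTK787 blocks that priming. However, dosing continues through all 20 days of tumour growth, when VEGF receptor inhibition can reduce angiogenesis, primary tumour size and metastasis regardless of radiation. If the drug simply halved metastasis in any mouse, it would cancel a doubling and give exactly your result. Without a PTK787/sham arm, you cannot distinguish these explanations. Add that arm, and restrict dosing to the period around irradiation, allowing washout before injection. As designed, the study supports radiation making the host more permissive to metastasis, but it does not establish that VEGF receptors mediate the effect.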